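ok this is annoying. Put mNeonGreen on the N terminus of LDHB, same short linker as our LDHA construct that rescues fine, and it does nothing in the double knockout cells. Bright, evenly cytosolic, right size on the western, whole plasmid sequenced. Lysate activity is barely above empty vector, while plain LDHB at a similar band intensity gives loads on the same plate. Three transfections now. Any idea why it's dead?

Most likely the tag is interfering with LDHB's assembly into active tetramers. The N-terminal arm reaches across to neighbouring subunits, and mNeonGreen will glow whether or not its partner works. LDHA uses that arm too, but its sequence differs, so tolerance needn't carry over. Your controls already cover expression and the assay, so skip a fourth transfection.

I'd make these in parallel:

- Move the tag to the C terminus with a flexible linker of about 15 residues. That end lies near the active site, so it also needs testing.
- Keep it N-terminal with a 20 to 25 residue glycine and serine linker, which may relieve the crowding.

Check lysate activity against plain LDHB before attempting rescue. Meanwhile, run your existing lysate on a clear native gel and image the fluorescence, with the LDHA fusion as a rough tetramer reference. Size exclusion is cleaner, since the isoforms differ in charge. Expect about 255 kDa for a tetramer. Smaller species support failed assembly, while an intact tetramer suggests the tag impairs catalysis.

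If both fusions fail, express untagged LDHB with mNeonGreen after an IRES. If you need localisation, try the small split mNeonGreen tag or immunostaining.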